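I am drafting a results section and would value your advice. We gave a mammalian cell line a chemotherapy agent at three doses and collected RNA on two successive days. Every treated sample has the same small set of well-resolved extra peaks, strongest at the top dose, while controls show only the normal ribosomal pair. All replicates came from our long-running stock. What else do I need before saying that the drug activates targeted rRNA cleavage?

You most need a Mycoplasma PCR result for the cells used in this experiment. Chemotherapy ordinarily leaves clean cells with widely spread rRNA fragments. Contaminated cells can instead give the orderly peaks you describe, and may exaggerate the damage by an unknown amount. Dose dependence, good controls and replication within one stock are all compatible with infection.

1. Test retained cells or medium. For now, describe the peaks as possibly related to contamination and remove the mechanistic claim.

2. If the result is positive, rerun your doses and times with a replacement stock that tests negative, processing untreated samples at the same time.

3. Compare the shapes. A move from peaks to smear implicates infection. If clean cells retain the peaks, investigate specific cleavage, which does occur in apoptosis. This check matters because the infection effect has not been established in every system.

4. Score the clean traces as abnormal area divided by 28S plus 18S area, relative to matched controls. Use identical boundaries throughout and count the smear, since it may be your real finding.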